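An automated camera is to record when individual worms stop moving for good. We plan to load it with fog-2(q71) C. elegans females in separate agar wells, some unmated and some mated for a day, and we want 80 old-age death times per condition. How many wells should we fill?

A well counts only if its occupant dies of old age. If that probability is p, then N wells yield Np records, so N = 80/p.

On OP50 plates at 20°C, over half of unmated females rupture at the vulva, and about half of mated ones die from internal hatching. Assuming wells behave similarly, p is 0.40–0.45 and N is about 180–200.

Rates differ between labs and may differ in wells. Provisionally reserve 200 wells per condition, and first measure p by following about 30 females of each kind in wells until death.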